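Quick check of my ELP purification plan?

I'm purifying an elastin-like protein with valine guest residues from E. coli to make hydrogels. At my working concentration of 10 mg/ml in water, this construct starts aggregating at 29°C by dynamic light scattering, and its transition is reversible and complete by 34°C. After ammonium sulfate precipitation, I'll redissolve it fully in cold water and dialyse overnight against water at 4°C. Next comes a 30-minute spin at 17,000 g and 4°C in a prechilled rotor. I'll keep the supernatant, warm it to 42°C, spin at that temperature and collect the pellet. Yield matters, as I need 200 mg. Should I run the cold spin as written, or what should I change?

The cold spin sorts material by whether it sediments, and I want it to sort contaminants from ELP. Those amount to the same thing provided my protein is dissolved when the rotor starts. Aggregation begins at 29°C in water, so at 4°C I have a margin of 25 degrees. I need to consider whether anything in this preparation could use that up.

Ammonium sulfate is the strongest candidate, since it lowers the transition temperature sharply and some will come along with the pellet. But I am redissolving fully in cold water, which means the protein is already soluble when that carried-over salt is at its highest. Overnight dialysis only reduces it further. Concentration also shifts the transition, and my sample may not be exactly 10 mg/ml, but the dependence is roughly logarithmic, so even a severalfold excess should leave plenty of room.

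Could removing salt precipitate the protein? Some E. coli proteins do come out at low ionic strength, which is useful here. My construct's behaviour was measured in water, so I already know it tolerates that. Its transition is reversible, which argues against aggregates lingering after a night in the cold. The prechilled rotor and refrigerated run should prevent meaningful warming, and 17,000 g for 30 minutes is far too little to sediment dissolved chains.

That leaves recovery from the supernatant. At 42°C I am eight degrees beyond the end of the transition, and spinning at that temperature stops the coacervate from redissolving. Whether I reach 200 mg will depend mainly on how much the culture made. Skipping the cold spin would gain me little ELP and carry insoluble debris into my hydrogels.

I'll run the cold spin as written, keep the supernatant, and collect the ELP by warming and spinning at 42°C. I'm confident the protein will stay dissolved at 4°C, and nothing needs changing.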